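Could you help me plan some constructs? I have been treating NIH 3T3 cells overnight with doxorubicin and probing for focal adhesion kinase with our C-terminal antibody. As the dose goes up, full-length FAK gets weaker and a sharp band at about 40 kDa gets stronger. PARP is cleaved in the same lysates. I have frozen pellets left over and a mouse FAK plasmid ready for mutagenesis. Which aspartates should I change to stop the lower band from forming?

Blots like yours arise either when FAK is cut or when cells make a short protein while separately losing the long one. DNA damage can induce FRNK, which is transcribed from an internal FAK promoter, runs near 40 kDa and carries your epitope. Cleaved PARP fits both explanations, so hold the mutagenesis.

1. Start with the decisive test. Treat fibroblasts whose FAK knockout disrupts an upstream exon but preserves the FRNK unit, alongside matched controls. If the band appears without FAK, it is not a fragment, and no aspartate substitution will remove it.
2. Add QVD-OPh to your 3T3 treatment and confirm that PARP cleavage stops. FRNK should persist.
3. Use your pellets for RT-PCR. With FRNK induction, its unique noncoding first exon and a shared region should rise, while a FAK-only region stays level.
4. If these agree, delete the FRNK-specific noncoding region. The band should vanish with FAK expression preserved. Then investigate FAK's decline separately.

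Many lines do not induce FRNK, and real cleavage does occur. Build the mutants if your band needs both FAK and caspase activity.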